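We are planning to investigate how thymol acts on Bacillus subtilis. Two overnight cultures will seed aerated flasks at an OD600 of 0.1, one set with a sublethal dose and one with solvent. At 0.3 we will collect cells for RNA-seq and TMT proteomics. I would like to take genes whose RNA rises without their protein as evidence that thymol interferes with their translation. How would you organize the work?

Your harvest comes after only 1.6 doublings, when a third of the biomass still dates from the overnights. Bacterial transcripts turn over in minutes, while most proteins have to be diluted away. In anaerobic E. coli under aromatic inhibitors, some induced transcripts show almost no protein difference this early, and overall agreement improves with further growth, though some genes stay discordant. Treat that as a pattern to look out for in aerated Bacillus.

1. Freeze a pellet from each overnight.
2. Keep the harvest at 0.3 and add one past fivefold growth, for example at 0.8. Record whether the growth phase has changed.
3. TMT compresses ratios, so standardize RNA and protein log ratios separately, subtracting each set's mean and dividing by its standard deviation.
4. Check whether the flat proteins are abundant in both conditions, and measure one or two in the frozen pellets with a targeted assay.

Describe early mismatches as induced transcripts with no detectable protein difference. Pursue a translation effect only for gaps that persist and exceed what starting levels, compression and a delayed protein response could produce.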